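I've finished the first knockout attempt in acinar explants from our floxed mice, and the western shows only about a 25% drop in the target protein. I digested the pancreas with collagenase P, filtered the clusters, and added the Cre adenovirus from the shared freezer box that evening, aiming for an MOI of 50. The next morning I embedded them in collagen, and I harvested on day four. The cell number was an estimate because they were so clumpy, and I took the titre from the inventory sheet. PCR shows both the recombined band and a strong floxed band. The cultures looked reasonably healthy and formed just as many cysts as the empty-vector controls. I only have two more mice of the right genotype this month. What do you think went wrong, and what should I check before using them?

Most likely, too few cells received active Cre. The recombined band shows that excision works, while the strong floxed band points to poor delivery more than slow protein turnover.

- The stock may be weaker than listed. Shared tubes suffer repeated thawing, and the sheet may give particles, which typically outnumber infectious units 10 to 100 times. Check the units, then retitre on HEK293 cells by hexon staining, which takes two days, or get fresh virus.
- Large clumps mostly get infected on the outside. Pass them through a 100 µm strainer and infect in a small volume for one to two hours with occasional mixing, then top up overnight.
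- Your cell estimate may be low. Dissociate an aliquot completely and count that.

Before using either mouse, try MOIs of 25, 100 and 250 on Cre-reporter acini, or wild-type acini with GFP adenovirus. Labelled rims with dark centres indicate poor access, while sparse labelling even in small clusters indicates too little virus.

Then use one mouse at the best dose, taking DNA and protein on days three and five. Good recombination with lingering protein means it needs longer. If delivery stays poor, the longer-term fallback is crossing to Ptf1a-CreER.

Don't interpret the cyst counts yet, since most cells probably still had the gene.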